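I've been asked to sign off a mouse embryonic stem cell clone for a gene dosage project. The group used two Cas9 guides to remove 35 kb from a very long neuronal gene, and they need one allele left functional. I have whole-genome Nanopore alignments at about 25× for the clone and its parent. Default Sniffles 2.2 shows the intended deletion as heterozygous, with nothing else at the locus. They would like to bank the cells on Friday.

The call tells me that the intended edit exists. What I need to establish is whether the other allele survived, and until I've seen depth I'll record that as undetermined.

A larger loss could be absent from this file. Beyond 50 kb, Sniffles keeps a deletion only if central depth is less than roughly two thirds of flanking depth. Losing one copy gives about half, so a modest coverage bump can erase a real call.

I'll start by plotting both samples across the gene with a few megabases of margin. I'll widen the bins until normal regions are steady enough to reveal a one-copy change, then calculate copies as 2 × bin depth / diploid depth. Any extra segment near one, three or four copies needs explaining.

Then I'll run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the two files. This can bring back a filtered deletion. It is also permissive, so I want junction reads and a corresponding depth change for each addition.

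I won't spend the week realigning to make a gain appear. Large gains can be obvious in coverage and still never be called properly. I'll size them from depth or optical mapping and reject calls whose ends fall elsewhere.

If I find a second event, I need to know which chromosome carries it. I'll try linking reads first, then optical mapping, aiming above 100× and a 230 kb molecule N50. The sequence reads will supply exact breakpoints. Comparing optical maps of clone and parent would also screen for balanced rearrangements, which depth and SNP arrays cannot see.

I'll sign off a single heterozygous deletion once the remaining exons sit at two copies and both relaxed and small-variant calling show no credible second hit. Experience with these settings is slim and gives no size below which calls are assured, so I'll also process a mouse line with a known large deletion.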